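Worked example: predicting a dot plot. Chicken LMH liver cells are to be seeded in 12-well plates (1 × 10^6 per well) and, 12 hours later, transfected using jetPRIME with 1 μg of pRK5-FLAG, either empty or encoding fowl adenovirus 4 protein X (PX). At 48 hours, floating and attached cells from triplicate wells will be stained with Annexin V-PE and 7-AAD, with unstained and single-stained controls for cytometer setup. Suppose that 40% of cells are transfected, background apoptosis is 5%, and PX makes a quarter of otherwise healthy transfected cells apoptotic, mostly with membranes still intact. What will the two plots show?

Let's put Annexin V-PE on the horizontal axis and 7-AAD on the vertical. We start with 5% background apoptosis, and PX adds 0.40 × 0.95 × 0.25, or 9.5 percentage points.

If we got a misleading answer despite good setup controls, where would we look? Those controls cannot reveal harvesting losses or damage. However, we keep the floating cells, and both groups are detached alike. Damage would have to be severe or selective to hide a near tripling, which is unlikely with gentle handling and calcium-containing binding buffer.

We might also produce more PX than an infection would, which the empty vector cannot reveal. That limits claims about PX during infection, but it doesn't alter our prediction for transfected cells.

So we expect the empty-vector plot to show about 95% of cells at lower left, with about 5% in the Annexin-positive quadrants. With PX, about 85.5% remain at lower left and 14.5% are Annexin-positive. Most of the added cells appear at lower right, Annexin-positive and 7-AAD-negative, because their membranes are intact. We expect a smaller increase at upper right from late apoptosis, and very few cells at upper left in either plot.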